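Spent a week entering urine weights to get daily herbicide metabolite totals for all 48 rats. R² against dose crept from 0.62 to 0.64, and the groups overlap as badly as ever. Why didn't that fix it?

Most likely urine dilution wasn't your main source of scatter. In uniformly housed rats, a full day's collection probably averages out much of it already, so totals may help little or even worsen the fit, including for polar metabolites. They can't fix lost urine, assay error or real differences between rats. I'd check these in order, mostly with data you already have:

1. The fit may be wrong. Scatter usually grows with dose, so plot both axes on log scales, with dose and excretion both per kg. A plateau suggests saturation, and doses only twofold apart may overlap anyway.
2. The rats may differ in intake, absorption or metabolism. Color the residuals by sex, weight and collection day, and use actual intake if dosing was dietary. If the same rats run high on repeated days, that points to biology.
3. The assay may be noisy. Reprepare about ten samples across batches. Disagreement beyond 15 to 20% calls for a better internal standard or matrix-matched calibration.
4. Collections may be incomplete, so you swapped dilution error for recovery error. Look for unusually low daily creatinine per kg, measuring it in stored samples if necessary. If low metabolite totals track it, try the creatinine ratio, and add a cage rinse next time. Otherwise, expect little from creatinine correction either.

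Start with the plots, which take an hour. If everything checks out, average several collection days or space the doses further apart. Concentration will do as your dose marker, but keep the totals, since they give you the percentage of dose recovered.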